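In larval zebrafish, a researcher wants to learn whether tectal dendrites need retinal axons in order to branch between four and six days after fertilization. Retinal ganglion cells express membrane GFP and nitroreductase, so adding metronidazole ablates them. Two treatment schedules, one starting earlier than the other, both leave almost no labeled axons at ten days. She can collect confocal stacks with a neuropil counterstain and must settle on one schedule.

The choice follows from what produces the fluorescence. A targeted cell accumulates damage, dies and is eventually cleared. Until the last step, its membrane may both fluoresce and provide contact cues. An image at ten days shows only that these steps finished by then, so schedules with identical endpoints may differ greatly on days four to six.

1. Let M(t) be the labeled membrane per unit volume at age t. Mean GFP is approximately k × e(t) × M(t), where k is the specimen's imaging efficiency and e(t) is the label per unit membrane.

2. Mean counterstain in the same region and depth is approximately proportional to k × c(t), where c(t) is its abundance. Calculating R = mean GFP / mean counterstain for each larva therefore largely cancels k.

3. Both e and c change with age, so divide by unablated controls of the same age. Older controls would confuse ablation with changes in expression. Provided treatment leaves e and c similar, the quotient estimates the fraction of membrane remaining.

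4. It follows that loss(t) = 1 − mean R(ablated, t) / mean R(control, t).

5. Dendrites respond to what is present while they branch. Evaluate loss on days four, five and six for both schedules, keeping day ten as the endpoint. This step decides the choice.

6. Select the schedule leaving the least material across those days, after checking that the tectum and counterstain are preserved. A stronger branching change with earlier removal suggests that lingering axons masked the effect.

The delay can be large. With Hid in the pupal fly brain, about half the signal may remain two days after driver onset despite nearly complete adult loss. That is a thinly supported guide, and fish may clear much faster, so their own time course must decide. Because GFP includes living cells and debris, add soma counts or caspase staining if you need to distinguish them.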